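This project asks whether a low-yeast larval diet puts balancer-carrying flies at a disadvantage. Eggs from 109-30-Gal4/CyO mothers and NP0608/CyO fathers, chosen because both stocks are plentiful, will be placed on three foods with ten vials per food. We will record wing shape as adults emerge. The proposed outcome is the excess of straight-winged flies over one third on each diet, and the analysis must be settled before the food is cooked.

The cross must change, because its reference class is essentially inviable. The driver 109-30-Gal4 is inserted in *sickie*, and NP0608 is a lethal *sickie* allele that it fails to complement. Straight wings would be near zero rather than one third, revealing nothing about the balancer's cost. Escapers are not excluded, which a pilot can check, but they could not serve as healthy controls.

We will instead mate +/CyO males to wild-type females. Straight-winged proportions, nominally one half, will be compared across diets by binomial regression, allowing for variation among vials.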